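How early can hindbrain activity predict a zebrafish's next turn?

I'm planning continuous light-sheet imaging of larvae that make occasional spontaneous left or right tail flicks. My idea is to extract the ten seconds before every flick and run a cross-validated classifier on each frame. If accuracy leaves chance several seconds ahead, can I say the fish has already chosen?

No, not from that curve. A random walk that forgets its position slowly gives the same sort of climb when aligned to its actions, even when its next choice is unpredictable. Cross-validation doesn't remove this. Nobody can yet say what share of neural ramps it explains.

Instead, step through the entire movie at equal intervals and decode the upcoming flick from preceding frames. Evaluate on held-out stretches without picking or binning windows by their distance from a flick. Beating a no-signal baseline earns the word "prediction". Failing that, say you can classify completed flicks, and leave decision timing out.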